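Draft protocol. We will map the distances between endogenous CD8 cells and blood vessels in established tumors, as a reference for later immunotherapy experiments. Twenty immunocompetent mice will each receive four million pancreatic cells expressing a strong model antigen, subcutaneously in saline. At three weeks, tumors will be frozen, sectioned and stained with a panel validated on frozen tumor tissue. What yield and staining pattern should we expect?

Comments. Loss of staining after freezing is unlikely, as the panel is validated for that preparation.

The draft does, however, rely on a tissue surviving three weeks alongside the cells that attack it. Newly transplanted tissue is vulnerable, and the more easily it is recognised, the more likely it is to be checked or lost. Here the model antigen invites an early CD8 response. Expect a risk of missing or stunted tumors, and a map drawn only from those that escaped.

Removing CD8 cells at the outset can give tumors in all twenty mice without leaving the sections empty. By about three weeks, the cells are abundant within tumors and carry exhaustion markers, probably because antigen production continues as depletion wears off. Their positions relative to vessels cannot be predicted from this. Amend the draft as follows.

1. Give 200 µg of a validated depleting anti-CD8 antibody, such as clone 2.43, intraperitoneally at inoculation. Do not redose, and add an undepleted group for comparison.
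2. Confirm depletion in blood within a few days, then monitor weekly. Harvest after recovery, within humane endpoints.
3. Include PD-1 and LAG-3 in the staining, without treating them as proof of lost function.
4. In the immunotherapy experiments, allow that early blockade can prevent cures by radiation plus anti-CTLA4, although starting three weeks after depletion is untested. Treat undepleted controls identically, and stain tumor-specific CD8 cells from both groups for CD103.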